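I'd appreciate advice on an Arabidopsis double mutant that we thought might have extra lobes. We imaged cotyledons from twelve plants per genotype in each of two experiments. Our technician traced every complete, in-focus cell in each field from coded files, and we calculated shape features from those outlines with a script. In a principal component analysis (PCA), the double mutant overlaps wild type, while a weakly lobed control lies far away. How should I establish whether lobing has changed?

Your outlines were drawn by hand for every eligible cell, and that determines the plan. A pattern like yours needs extra checking when software finds the cells, because it may drop large, intricate ones and make a more-lobed mutant seem ordinary. Your script only did arithmetic on a complete set traced blind. No detection step could have filtered the cells by shape, so you can analyze the table you have.

1. Decide how large a change in lobing would matter biologically. Write that margin down before running the comparisons, so that the estimates cannot influence it.
2. Take circularity (4π × area / perimeter²) and solidity (area / convex hull area) as the main outcomes. Extra lobing would generally reduce them. Examine area alongside them to see whether cell size has changed too.
3. Average each measurement within each plant, and plot those averages by genotype and experiment. Cells from one seedling are not independent, so your sample size is 24 plants per genotype.
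4. Fit a linear model to the plant averages, with genotype and experiment as factors. Inspect the residuals, and log-transform area if its spread grows with its mean. Confirm that the two experiments tell a similar story.
5. Report the double mutant's difference from wild type with a 95% confidence interval for each outcome, and do likewise for the control. These direct comparisons matter because PCA summarizes overall variation and can obscure a modest shift in one trait.
6. Read the intervals against your margin. An interval lying wholly inside it supports no meaningful change. One that excludes zero supports a difference, whose size you should state. One that includes both zero and a meaningful effect is inconclusive and calls for more plants.

If the circularity and solidity intervals both fall within your margins, go ahead and report that the double mutant's lobing is essentially unchanged by these measures. The PCA can accompany that result as an overview.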